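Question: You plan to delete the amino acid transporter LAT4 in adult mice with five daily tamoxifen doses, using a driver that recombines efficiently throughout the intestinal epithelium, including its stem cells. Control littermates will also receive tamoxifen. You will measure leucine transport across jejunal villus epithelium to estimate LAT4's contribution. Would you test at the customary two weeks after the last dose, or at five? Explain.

Model answer: Tamoxifen might affect the gut, but dosing both groups controls for this.

The design assumes that ending synthesis removes a function. Where old molecules persist, they keep working and make the defect look too small. This happens in kidney cortex, which still holds about 70% of its LAT4 two weeks after induction starts, and is better studied at five weeks with a booster.

That persistence depends on the survival of the cells containing the protein. Kidney tubule cells are long-lived, whereas mouse villus cells are shed within about three to five days, taking their transporters with them. Two weeks after dosing, the villi will have been repopulated several times from stem cells lacking the gene. Waiting longer would add housing costs with no old protein left to clear from them, so I would test knockouts and controls at two weeks.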